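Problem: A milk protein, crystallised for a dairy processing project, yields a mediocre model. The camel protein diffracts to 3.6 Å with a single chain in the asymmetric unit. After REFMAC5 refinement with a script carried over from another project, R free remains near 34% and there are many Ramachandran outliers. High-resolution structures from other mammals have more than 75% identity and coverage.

Check the hydrogen setting first, and change it to MAKE HYDROGEN NO. Scripts often include riding hydrogens because they supply steric information without extra parameters. With data worse than 3 Å, however, they generally leave R free in REFMAC5 roughly half a point higher.

Next, replace any fixed matrix weight with WEIGHT AUTO. Choosing a small weight to suit the resolution usually does more harm than good.

Then refine in two consecutive jobs. In the first, apply ProSMART restraints from the closest mammalian structure for 40 cycles, with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02, EXTERNAL DMAX 4.2 and no jelly-body restraints. In the second, take that output through 20 cycles with jelly-body restraints at sigma 0.01 and no external restraints. This improves the geometry before releasing the model to follow the camel data.

Look for fewer Ramachandran outliers and an R free about 2–3 points lower. The hydrogen advice addresses R free rather than clashscore and may not carry over to other software or versions. If clashes persist, test both settings side by side.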